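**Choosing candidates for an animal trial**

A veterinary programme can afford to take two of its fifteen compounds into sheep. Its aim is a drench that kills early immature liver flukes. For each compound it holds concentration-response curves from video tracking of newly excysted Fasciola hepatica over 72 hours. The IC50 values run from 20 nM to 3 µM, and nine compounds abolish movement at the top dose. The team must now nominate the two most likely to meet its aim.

The nomination should wait until killing has been measured. Sorting by IC50 ranks the compounds by how readily they stop movement, and that order need not match their ability to kill. Juveniles may survive days of total immobility at concentrations some thousand times the IC50, while a compound with merely micromolar potency may be lethal. The top of the list could thus send two paralysing agents into sheep and leave the best killer on the shelf.

Retest all nine immobilising compounds, including the least potent. Expose juveniles to a common range of doses in replicate wells for 72 hours. Include solvent wells and a lethal control, such as triclabendazole at 40 µM on a susceptible strain. Score movement against solvent wells of the same age.

Directly after the final recording, give the same parasites three washes in phosphate-buffered saline at 37°C. Stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes in the dark at 37°C, and photograph both fluorescence channels. Accept the run only if the solvent group is green and the lethal control red.

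Classify parasites showing only green as viable and those showing only red as dead, keeping a separate tally of unclear cases. For each dose, calculate 100 × viable / examined, and record the counts and replicates. Rank on confirmed death at matched dose and time, then weigh safety and achievable exposure. Keep the IC50 values in their own column, headed "motility inhibition". Any compound left unstained has undetermined survival.

Direct comparisons of movement and staining are few, so only the programme's own measurements can show which compounds are affected. Those that merely paralyse may still be useful, and washout followed by further culture will show whether their effect lasts. Green staining does not establish infectivity, and results in juveniles need separate validation in adults.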